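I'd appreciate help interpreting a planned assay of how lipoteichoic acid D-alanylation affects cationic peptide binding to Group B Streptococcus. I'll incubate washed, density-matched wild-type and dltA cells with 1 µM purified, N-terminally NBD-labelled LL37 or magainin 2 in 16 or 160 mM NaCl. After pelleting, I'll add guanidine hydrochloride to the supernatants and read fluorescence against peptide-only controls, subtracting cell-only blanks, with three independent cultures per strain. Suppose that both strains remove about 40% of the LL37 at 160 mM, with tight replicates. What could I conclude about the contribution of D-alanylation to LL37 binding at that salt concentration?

My first question is whether 40% depletion could conceal a difference. With 60% of the peptide still free, the assay isn't limited by running out of peptide, so a substantial change in affinity or capacity should show. LL37 does stick to plastic, but peptide-only controls taken through the same tubes and spin largely account for that. Guanidine should also minimise fluorescence differences caused by aggregation or association with shed material.

Then I wonder about NBD, which removes the N-terminal charge and adds a hydrophobic group. LL37 has a net charge near +6 across 37 residues, so the labelled peptide remains strongly cationic and amphipathic. To hide a real strain difference, the small label would have to dominate binding. That seems unlikely, although it could shift absolute binding in both strains.

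I would conclude that D-alanylation makes no detectable net contribution to total LL37 association at 160 mM NaCl and 1 µM peptide, with the confidence interval defining how small a difference could remain. Depletion counts peptide anywhere in the pellet, so D-alanylation could still affect penetration through the wall, membrane access or killing. The 16 mM comparison will show whether a difference emerges when electrostatic screening is weaker.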